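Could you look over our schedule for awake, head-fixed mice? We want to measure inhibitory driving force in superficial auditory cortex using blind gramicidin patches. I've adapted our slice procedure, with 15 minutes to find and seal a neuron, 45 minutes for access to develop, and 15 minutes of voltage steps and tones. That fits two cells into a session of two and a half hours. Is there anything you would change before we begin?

The biggest change is to cut those 45 minutes to 10. With the mixture below, patches that will work generally open by then, and those left above 100 MΩ reportedly stay unusable. Your schedule spends an extra 35 minutes on each dud, enough to seal and assess another neuron.

Make the filling solution at the last moment. Bring 141 mM KCl, 9 mM NaCl and 10 mM HEPES to 37 °C, then add 4 mg/mL gramicidin in DMSO to a final 80 μg/mL. Give it 40 seconds of vortexing and 20 of sonication. A lower dose or gramicidin-free tip fill carried over from slices could slow things down.

From sealing onward, estimate series resistance twice a minute with −10 mV pulses, using Rs (MΩ) = 10 / peak current (nA). Play your tones once Rs plateaus under 100 MΩ. Withdraw at 10 minutes if it hasn't crossed that line. A steep fall is normal, whereas a sudden, lasting shift of GABA-A reversal toward 0 mV signals rupture.

This deadline hasn't been formally tested, so keep every resistance curve. Should good cells barely make it, watch a few stragglers to see whether extra time pays.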